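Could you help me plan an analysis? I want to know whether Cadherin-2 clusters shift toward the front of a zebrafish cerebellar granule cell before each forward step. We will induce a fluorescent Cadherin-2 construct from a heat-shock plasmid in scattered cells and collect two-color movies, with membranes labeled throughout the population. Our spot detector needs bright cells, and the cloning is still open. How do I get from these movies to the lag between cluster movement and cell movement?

A cadherin expressed brightly enough to track can halt the migration you are timing, so your lag depends first on the construct. Granule cells with abundant ectodomain-deleted Cadherin-2 that retains its tail fail to join chains. Tagged full-length protein reportedly arrests them too, though evidence is sparse.

Remove EC2–EC4 and also swap the cytoplasmic tail for mCherry, keeping everything else. Bright cells migrate with this version. Neither change is known to suffice alone.

Induce around migration onset. Before detecting spots, compare bright cells with non-expressing neighbors for departure, chain formation and direction, using the tail-bearing dominant negative as your disruption control. Speed and elongation cannot settle this, because cells losing Cadherin-2 keep both while wandering alone.

Confirm colocalization and co-immunoprecipitation with differently tagged full-length protein, and use your membrane channel to select surface clusters. Their match to native Cadherin-2 is unestablished, so describe the result as reporter movement.

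Once bright cells travel like their neighbors, cross-correlate cluster position within each cell with its forward velocity, and take the peak's offset as the lag.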